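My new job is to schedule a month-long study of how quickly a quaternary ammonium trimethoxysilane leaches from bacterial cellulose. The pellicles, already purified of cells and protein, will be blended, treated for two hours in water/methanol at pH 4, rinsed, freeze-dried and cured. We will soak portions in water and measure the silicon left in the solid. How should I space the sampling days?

Cell debris competing for reagent is the obvious worry, but this material is already purified.

What catches my eye is that the first exposure to clean water precedes the cure. A coating that has yet to set can be stripped during preparation, leaving a durability test with nothing to follow.

Our rinse may therefore be the real leaching experiment. Nanofibrils treated at pH 4 with the octadecyl silane of this class lose nearly all of it at that stage, probably through slow condensation. Bacterial cellulose is untested, but I could mistake a flat trace near background for excellent stability.

Before setting dates, I'll compare our recipe with two hours of hydrolysis and 24 hours of unheated reaction at pH 8, which makes nanofibrils durably cationic through washing, though with some aggregates. I'll wash both with ethanol and measure silicon and zeta potential against untreated cellulose. Only a route that leaves clear silicon and positive charge, most likely pH 8, will go on to sampling at days 0, 1, 3, 7, 14 and 28.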